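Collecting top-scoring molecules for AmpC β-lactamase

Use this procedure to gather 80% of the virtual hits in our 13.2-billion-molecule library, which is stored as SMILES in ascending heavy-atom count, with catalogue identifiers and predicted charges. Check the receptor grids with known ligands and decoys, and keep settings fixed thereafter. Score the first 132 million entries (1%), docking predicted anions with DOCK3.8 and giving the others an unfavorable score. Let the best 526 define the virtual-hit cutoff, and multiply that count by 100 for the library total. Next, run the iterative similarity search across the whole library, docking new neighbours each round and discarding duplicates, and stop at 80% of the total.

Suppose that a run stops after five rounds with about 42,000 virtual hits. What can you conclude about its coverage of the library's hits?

You cannot conclude that the run has collected 80% of the hits, and its true coverage is probably far lower. It has merely reached 80% of an assumed total of 52,600, which is likely to be a large underestimate.

Can 1% of a library represent the extreme tail of its scores? A random 1% could, since a count of 526 carries a sampling error of only roughly 4%. However, this library is ordered by heavy-atom count, so its first 132 million entries are its smallest molecules. Docking scores generally improve as molecules gain atoms and make more contacts, until they outgrow the site. The proportion of anions may also differ with size.

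A cutoff that only four in a million of the smallest molecules can reach should therefore be passed much more often in the rest of the library. The similarity search draws on that larger pool and meets its quota early. For illustration, if 500,000 molecules really pass, 42,000 represents about 8% coverage. Checking the grids and fixing the settings keeps scores consistent, but does not correct the sample.

To measure coverage, score a random 1% drawn from the whole library, using the same charge rule. Count those passing the existing cutoff, multiply by 100, and divide 42,000 by that total. To collect the intended top-scoring set, reset the cutoff from the random sample's best 526 and resume the search, reusing the scores already calculated.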